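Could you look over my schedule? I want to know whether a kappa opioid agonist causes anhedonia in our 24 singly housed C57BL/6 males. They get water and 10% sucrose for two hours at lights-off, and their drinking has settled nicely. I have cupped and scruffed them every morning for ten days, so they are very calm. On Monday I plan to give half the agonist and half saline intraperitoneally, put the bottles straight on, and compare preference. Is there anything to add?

Move Monday's test back about two weeks, because scruffing has not accustomed them to an injection. The first ones can send even calm mice to the water bottle while sucrose drinking holds steady. Since preference is 100 × sucrose / (sucrose + water), both groups could drop, obscuring your agonist's effect. I would proceed as follows.

1. Log each bottle separately for three or four uninjected sessions, subtracting losses from bottles on an empty cage.
2. Give everyone a real saline injection just before the session every day until testing, weekends included. With injections every other day, the response can keep returning.
3. Watch water on those days. Proceed after three sessions running with water and preference in their uninjected ranges, and keep going if water remains high. Steady sucrose or total intake does not show readiness.
4. Take the last saline sessions as baseline, and retain your saline group.
5. Examine both volumes. Extra water alone does not establish anhedonia.

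The evidence is narrow and the three-session rule is unvalidated, so check your first saline session to see how your mice respond.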